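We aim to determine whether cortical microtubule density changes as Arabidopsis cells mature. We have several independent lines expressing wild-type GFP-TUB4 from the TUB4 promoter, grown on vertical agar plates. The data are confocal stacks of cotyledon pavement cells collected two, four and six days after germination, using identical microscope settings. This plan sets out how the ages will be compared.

Wild-type GFP-TUB4 incorporates poorly in roots, where it stays cytosolic and a Thr166-to-alanine substitution is used to obtain clear filaments. Our stacks come from cotyledons, and the wild-type fusion labels microtubules in aerial tissues, so we will use the existing lines and images.

For each cell, we will draw a transect by a fixed placement rule, count the filaments crossing it and divide by its length. Scoring will be blind to age. We will average cells within each seedling and compare ages, accounting for transgenic line.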